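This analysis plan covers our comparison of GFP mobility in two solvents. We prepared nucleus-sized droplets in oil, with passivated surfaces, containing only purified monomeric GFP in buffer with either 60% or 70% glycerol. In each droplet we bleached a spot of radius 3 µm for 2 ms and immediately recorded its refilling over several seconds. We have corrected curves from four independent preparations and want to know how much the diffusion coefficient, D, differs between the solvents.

Fit one diffusing component within each droplet's outline, and compare D with confidence intervals from resampling preparations. Such a fit can mislead when a few percent of molecules move slowly, lowering the apparent D although the rest move normally. Labs disagree on whether that happens to free GFP in nuclei. These droplets, however, hold one purified monomer with nothing to detain it, and the bleach is far shorter than the recovery. A second pool is therefore unnecessary. Check the averaged residuals as usual, and report one D per solvent.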